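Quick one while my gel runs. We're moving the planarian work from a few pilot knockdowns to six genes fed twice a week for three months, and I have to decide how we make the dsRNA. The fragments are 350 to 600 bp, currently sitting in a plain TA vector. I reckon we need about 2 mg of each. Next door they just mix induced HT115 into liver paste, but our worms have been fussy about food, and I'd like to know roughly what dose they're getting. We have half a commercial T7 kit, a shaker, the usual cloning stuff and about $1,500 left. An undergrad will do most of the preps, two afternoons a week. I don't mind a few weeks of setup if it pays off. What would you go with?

I'd use in vitro transcription with separately bought T7 polymerase and NTPs. It gives you a measurable dose, keeps bacteria out of the food and needs no recloning. Including a control such as GFP, you need about 14 mg, which should fit your budget, though price the enzyme first.

PCR each insert as two templates, each with a T7 tail on one end, and transcribe the strands separately. Tails on both ends can cut yield severalfold, probably because opposing polymerases collide. Test 50 µL reactions against your remaining kit, using 4 to 5 mM of each NTP, about 25 mM magnesium, pyrophosphatase and 1 to 2 µg of template. Then scale to 1 to 2 mL per gene, overnight at 37°C, expecting roughly 1 to 2 mg/mL.

Your undergrad can set up one afternoon, then DNase treat, anneal equal amounts of the strands and precipitate on the next. Wash well with 70% ethanol, since residual salt may put worms off, and quantify against a mass ladder because free nucleotides inflate A260. Freeze single-feed aliquots.

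Start at your pilot dose, or about 0.1 to 0.5 µg per µL of liver paste, with food dye to show who ate. Use the kit to start feeding while you optimise.

If yields disappoint, price large kits, as you'd need only about 4 mL of reaction. For genes you'll keep remaking, a plasmid with two outward-facing promoters, each transcribing its own copy of the insert, gives high yields in one tube. HT115 with dsRNA extraction becomes attractive for much larger amounts, but adds cloning and cleanup.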